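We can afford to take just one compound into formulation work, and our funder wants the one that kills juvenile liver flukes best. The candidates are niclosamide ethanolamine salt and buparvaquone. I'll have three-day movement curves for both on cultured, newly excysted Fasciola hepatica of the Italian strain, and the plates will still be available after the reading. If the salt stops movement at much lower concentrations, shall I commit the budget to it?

Your funder's criterion is death, but your curves measure motility inhibition. In cultured Italian-strain juveniles, both candidates suppress movement strongly while leaving most viable, so stillness would greatly overstate killing.

Immediately after reading, wash those flukes and stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness. Require green solvent controls and red killed controls, then count red-only flukes as dead. Compare the candidates on deaths above solvent across replicates. If neither shows convincing killing, hold the budget.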